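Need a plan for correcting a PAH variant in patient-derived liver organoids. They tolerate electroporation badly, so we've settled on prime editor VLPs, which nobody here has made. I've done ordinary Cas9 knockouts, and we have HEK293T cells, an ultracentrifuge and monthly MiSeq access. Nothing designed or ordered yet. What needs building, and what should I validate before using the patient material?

You need a correction epegRNA, a test line carrying the variant, and a working VLP prep. I'd order the Liu lab's v3b PE-eVLP plasmids and PEmax from Addgene, including the matching com-tagged guide backbone.

Make the test line by integrating about 200 bases of patient sequence into HEK293T with low-copy lentivirus. Design 12 to 24 epegRNAs in PRIDICT. Leave off the extra 5′ G you may add to knockout guides, since it can reduce VLP loading and editing at some targets. Order 20-nucleotide spacers, keeping the native first base or replacing it with G. Screen by transfection, then try nicking guides with the best three. Favour PE3b for fewer indels, and test nearby silent changes away from splice sites, since organoids usually have stronger mismatch repair. Barcode everything for one MiSeq run.

Meanwhile, practise production with a published HEK3 or RNF2 guide. Harvest at 48 hours, filter at 0.45 µm, pellet through 20% sucrose at about 100,000 g for two hours at 4°C, and freeze single-use aliquots. I'd want dose-dependent editing reaching roughly 30% from two preps, followed by good PAH correction in the test line.

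Next, optimise delivery with control VLPs in non-patient organoids. Dissociate them and incubate with particles and 10 µM Y-27632 for four hours before embedding, because matrix impedes entry. Add spinoculation if editing is poor.

In the patient cells, measure correction, indels and likely off-targets. Confirm beforehand that differentiated healthy organoids express enough PAH for a functional assay, as expanding ductal cultures may express little.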